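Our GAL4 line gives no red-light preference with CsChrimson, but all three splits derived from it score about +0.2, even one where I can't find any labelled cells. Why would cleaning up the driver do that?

The cleanup probably isn't responsible. A split with no visible expression scoring the same as the others points to genetic background: the hemidriver stocks differ from your GAL4, and flies can see the red light, so their baseline preference can differ too.

Cross an empty split with matching landing sites to the same CsChrimson stock, and run it beside your three splits and the parent, with and without retinal, at about 12 groups each. If it also gives +0.2, that is your baseline and the splits have no phenotype. Preference persisting without retinal supports this.

If only your splits score, and only with retinal, suspect expression you've missed. Test each hemidriver alone, especially any they share, and stain for CsChrimson's own tag, including the nerve cord and periphery.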